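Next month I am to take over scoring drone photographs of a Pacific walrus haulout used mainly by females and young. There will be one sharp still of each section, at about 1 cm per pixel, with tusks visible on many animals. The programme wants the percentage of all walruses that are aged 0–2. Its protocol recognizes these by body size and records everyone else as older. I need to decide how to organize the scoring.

I should score each still once through, following the existing protocol.

I would want many frames per animal if I were assigning fine age classes from tusk length relative to snout size. In imagery like this, about a third of those assignments change on an equally good or better frame, and animals first put at 4–15 years tend to look too young. But my sorting is by body size, and no tusk ratio enters it. Whether a large animal's tusks suggest five years or nine, she goes in the same column.

So the work is routine. I'll mark section boundaries to avoid counting anyone twice, apply the size criteria consistently, and look closely beside females for partly hidden calves. Animals with their faces turned away still belong in the total. A colleague can independently score a few sections to check our agreement.

I'll use the single stills, divide the number aged 0–2 by the number of all walruses counted, and multiply by 100 for the report.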